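Will your assay look at the same thing in every sample you send us?

DNA from ancient dental plaque can include a close relative of a gum bacterium, which is mistaken for the bacterium itself. The relative lacks certain virulence genes and features more in old samples, so those genes falsely appear to be recent acquisitions.

Plankton surveys from merchant ships can record cooling while the surrounding ocean warms, probably because routes drift into colder water. In each field, a change in what gets observed is credited to the thing under study.

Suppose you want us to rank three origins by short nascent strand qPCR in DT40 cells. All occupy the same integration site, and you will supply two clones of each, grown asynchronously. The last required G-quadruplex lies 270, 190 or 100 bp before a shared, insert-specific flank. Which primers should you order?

Your amplicon is the ship, and the nascent strand peak is the temperature gradient. With one flanking pair, each deletion would carry the sampling point toward the motifs, and you could mistake the shortest origin for the strongest. Unlike a survey team, though, you can choose your route.

Although the strands are kilobases long, their signal can differ about twofold between points less than 200 bp apart. We therefore ask for matched distances, even when this means separate primers. Order pairs centred 60, 140 and 230 bp into the flank, respectively, so that each sits 330 bp downstream of the motif's 3′ end. This distance is workable, though not a proven optimum. Keep within about 20 bp of it, and send genomic DNA from every line so that we can calibrate primer efficiency.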